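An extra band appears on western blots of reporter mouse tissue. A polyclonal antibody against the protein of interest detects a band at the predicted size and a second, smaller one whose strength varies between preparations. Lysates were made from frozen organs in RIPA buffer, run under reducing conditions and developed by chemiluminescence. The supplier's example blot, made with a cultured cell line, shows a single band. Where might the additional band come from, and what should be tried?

My best bet is partial proteolysis, since a smaller band that varies between preparations is typical of breakdown during thawing and lysis. Organs are often much richer in proteases than the supplier's cell line. Pulverize the tissue while frozen, homogenize it straight into ice-cold RIPA with fresh protease inhibitors and EDTA, clear it at 4°C and promptly heat it in sample buffer. Store single-use aliquots at minus 80°C.

The next candidate is mouse immunoglobulin from residual blood, particularly if the band is near 50 or 25 kDa. Blood content varies between dissections, and even anti-rabbit secondaries can cross-react. Perfusing with PBS before collection and using a secondary adsorbed against mouse IgG should remove it.

The polyclonal may also recognize a real isoform, a processed form or an unrelated tissue protein. These usually give a consistent pattern within one organ, so suspect them more if your preparations come from different organs or regions. Check annotated isoform sizes against the immunogen's position. The reporter is only a likely source if its construct includes part of your protein, in which case the band should be absent from wild-type mice and may also react with an antibody against the reporter.

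One gel can separate most of these. Split a frozen sample, extracting half as usual and half directly in hot buffer containing 2% SDS. Run 20 to 30 µg of each beside an aliquot of the RIPA lysate left at 37°C for 30 minutes and a wild-type littermate sample, with duplicate lanes for a secondary-only control. A band that weakens with hot SDS and grows with warming is a breakdown product, while one that appears without primary comes from the secondary.

If it survives those tests, try an antibody against another epitope or, best of all, knockout tissue. An unrelated, well-separated band can be ignored, but fix any degradation before quantifying, because it takes signal from the full-length band.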